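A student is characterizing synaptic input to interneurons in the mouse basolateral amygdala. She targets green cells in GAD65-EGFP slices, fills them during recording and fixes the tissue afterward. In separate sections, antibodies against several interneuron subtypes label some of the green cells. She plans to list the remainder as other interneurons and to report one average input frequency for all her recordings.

**1. What could her remaining cells be?**

Many could be principal neurons. The line favors interneurons in cortex, but about a third of its green cells in this nucleus appear to be excitatory. Her antibody panel cannot reveal them, and her average would blend both classes.

**2. How can she find the proportion in her own mice?**

She should add CaMKII staining in several animals, preferably backed by Slc17a7 and Gad1 hybridization, since the expected share rests on slim evidence. Dividing excitatory-marker-positive green cells by all green cells examined gives p. Reaching N interneurons then requires at least N/(1 − p) recordings.

**3. Which recordings belong in the interneuron average?**

She should include those whose fills show sparsely spiny dendrites and VGAT-positive boutons. CaMKII-positive cells with densely spiny, pyramidal-like dendrites are principal neurons. Soma size and spike shape cannot decide, because CCK basket cells resemble principal neurons in both. She should report principal and unresolved cells separately, test whether including unresolved cells changes her conclusion, and recheck her sampling and classification if almost none prove excitatory.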